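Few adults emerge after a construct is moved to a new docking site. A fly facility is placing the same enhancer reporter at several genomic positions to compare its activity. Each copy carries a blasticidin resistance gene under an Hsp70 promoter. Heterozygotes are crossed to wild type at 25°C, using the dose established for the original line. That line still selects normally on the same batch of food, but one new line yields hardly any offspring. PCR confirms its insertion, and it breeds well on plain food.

The likely cause is too little basal expression at the new position. Uninduced Hsp70 activity can support blasticidin selection at one site and fall short at another. Discarding the line may waste a good insertion, and simply reducing the drug risks admitting non-carriers. Test induction and dose together.

1. Prepare vials with 8 mL of food, dried overnight and pierced about 20 times to three-quarters depth. Add 160 µL of aqueous blasticidin at 50 times each final concentration, or vehicle alone. Wait 48 hours.
2. At every dose, include the affected cross and non-carriers of the same background. Allow four heated and four unheated vials for each.
3. Introduce three pairs per vial on day 0 at 25°C.
4. On days 1, 3, 5 and 7, stand the heated group in 37°C water for 30 minutes, then return it to 25°C. Immerse only three-quarters of each vial, which warms the brood while helping the parents survive. Remove all parents after the last shock.
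5. Tally emerging adults through day 21, and divide each drug count by the vehicle count from the matching heat treatment.
6. Adopt the lowest dose that leaves no non-carriers and gives about 50% relative survival in the cross. Verify survivors by PCR.

If heat restores survival, make it part of selection for this line. If survival stays far below half, suspect excess drug or inadequate induction and check the bath temperature. The schedule is workable but has not been shown to be the best.

Evidence on position effects covers few sites, so calibrate each new insertion. Marker choice matters too. Plan on heat shock for any Hsp70-driven hph version, because hygromycin selection can fail without it even where G418, puromycin and blasticidin work. If heat would confound the reporter comparison, prefer nptII with G418.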